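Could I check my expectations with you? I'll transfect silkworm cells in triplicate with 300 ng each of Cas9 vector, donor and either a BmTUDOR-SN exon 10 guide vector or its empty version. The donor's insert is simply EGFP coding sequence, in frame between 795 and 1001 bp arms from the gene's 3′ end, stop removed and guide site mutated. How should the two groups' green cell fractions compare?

Your donor has no promoter, so EGFP should appear mainly when it is joined in frame to an expressed gene. Cutting at exon 10 encourages exactly that, removing the stop allows a fusion protein, and mutating the guide site protects both the donor and the repaired allele. Suppose, though, that the counts looked convincing and the cells turned out not to be knock-ins. The step your control cannot see is where the EGFP ended up.

One route is integration elsewhere in the genome. To glow, such an insertion would generally need to land in an active gene, in the right orientation and with a usable reading frame, which is a small fraction of an already uncommon event. Both groups receive the same donor, so the empty-guide wells measure this background, along with any weak expression from unintegrated plasmid. To fake a guide effect, off-target cuts would have to capture the donor productively about as often as the intended cut is repaired using long matching arms. That is unlikely.

The opposite failure would be correct knock-ins that are too dim to count, since the fusion depends on the native promoter. Tudor-SN is generally a well-expressed protein, so flow cytometry should detect it, provided you allow time for repair and accumulation.

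I would expect a clearly higher green fraction with the exon 10 guide, and close to background with the empty vector. The absolute fraction will probably be small, roughly tenths of a percent to a few percent, because cells need all three plasmids and end joining competes with recombination. Read them at about a week, gating against untransfected cells. The fluorescence should be mainly cytoplasmic, and junction PCR with one primer outside the homology arm will confirm the intended insertion.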